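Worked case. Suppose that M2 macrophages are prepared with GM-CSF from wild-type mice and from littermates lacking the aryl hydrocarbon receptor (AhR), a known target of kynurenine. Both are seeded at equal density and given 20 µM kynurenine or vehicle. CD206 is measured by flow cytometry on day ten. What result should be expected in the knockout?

Begin with what the deletion leaves in place. The cells lose one sensor for a metabolite, but are still given days in which to transform it. A compound that feeds a metabolic pathway can act through a later member of that pathway, without needing its own receptor at all.

Here the pathway leads from kynurenine to quinolinate. The obvious prediction, that the knockout will not respond, therefore probably overstates the role of AhR, and someone holding it might discard a sound experiment as a failed deletion. Expect at least part of the CD206 rise to persist. Its size is uncertain, since AhR may still contribute.

The likely mediator is the macrophages' own quinolinate, with NMDA receptor activation, Foxo1 loss and release of PPARγ as the proposed sequel. To make the experiment informative, give each genotype vehicle, kynurenine or 20 µM quinolinate, with or without UPF648 to inhibit kynurenine 3-monooxygenase. Check by mass spectrometry that quinolinate production falls. In wild-type cells, the inhibitor should remove the response to kynurenine while supplied quinolinate bypasses it. Establish that pattern before interpreting any difference between genotypes.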